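"This morpholino doesn't work" is an easy misreading of a two-day test in lab-grown retina. These molecules, which make cells omit an RNA segment, peak within days in flat cultures but can keep gaining effect for weeks in mature retinal tissue, possibly because entry and RNA replacement are slow.

"Toads don't avoid this pesticide" is a similar misreading of a one-hour choice between sprayed and clean ground, when a day's recording would reveal avoidance. Both tests end too soon to separate a late answer from no answer.

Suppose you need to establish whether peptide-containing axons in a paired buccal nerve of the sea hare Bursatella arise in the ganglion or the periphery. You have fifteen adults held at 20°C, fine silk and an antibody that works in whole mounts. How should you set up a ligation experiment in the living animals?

Fixation also ends observation for good, and an interval calculated from fast transport could cut it short, like the early harvest or the hour in the arena. An informative nerve would then be written off.

In the related Aplysia at about 15°C, the esophageal nerve shows no staining change after one day and no dependable change until three. The disconnected side then fades, and buildup may be absent. Another species at another temperature needs its own calibration:

1. Under anesthesia, tie one nerve tightly enough to sever its axons, leaving the other intact.
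2. Fix five animals at 72 hours, and five each at, say, one and six days.
3. Stain both nerves together, and compare each segment with the control.
4. Treat no change as unresolved. Read consistent fading on the ganglion side as mostly peripheral origin, and fading beyond the tie as mostly central.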